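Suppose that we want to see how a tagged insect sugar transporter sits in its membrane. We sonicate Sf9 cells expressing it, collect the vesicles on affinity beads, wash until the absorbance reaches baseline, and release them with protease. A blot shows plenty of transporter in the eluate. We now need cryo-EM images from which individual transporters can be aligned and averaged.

Freezing immediately could make a sound transporter seem impossible to align. Each image projects everything in the ice, so residual protein, protease and fragments probably add noise even when individually invisible. Concentrating enriches vesicles and retained contaminants equally. Porous beads, however, delay small material while excluding vesicles.

It follows that we should inject 0.5 ml of concentrated eluate onto Superose 6 Increase 10/300, collect the void near 8.5–9 ml, reconcentrate and freeze. Contrast can improve greatly without sorting the vesicles. Direct evidence is thin, so also image untreated eluate at equal vesicle concentration and similar ice thickness.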